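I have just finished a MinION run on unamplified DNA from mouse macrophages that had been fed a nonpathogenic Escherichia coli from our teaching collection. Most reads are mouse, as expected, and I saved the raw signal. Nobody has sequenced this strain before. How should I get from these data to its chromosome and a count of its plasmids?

Before assembling, select reads carrying Dam methylation, which your bacterium should have and mice lack. Mouse subtraction alone leaves repeats that can snarl contigs and inflate your plasmid count. Call 6-methyladenine from the signal, remove mouse-aligned reads, and inspect Dam sites in each remaining read's own sequence. Assemble those with at least three confident calls, half or more methylated. That cutoff is only a starting point, so verify that it rejects nearly all known mouse reads. Tiny plasmids may fail it too, so check the discards and use PCR before finalising your count.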